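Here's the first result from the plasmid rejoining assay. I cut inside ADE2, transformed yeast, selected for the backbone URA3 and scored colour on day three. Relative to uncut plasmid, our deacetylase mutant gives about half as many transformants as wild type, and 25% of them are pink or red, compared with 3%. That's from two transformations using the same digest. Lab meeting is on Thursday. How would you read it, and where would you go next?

It looks like less accurate rejoining, with a shift towards mutagenic repair. For every 100 wild-type transformants, you get 97 white and 3 coloured, against roughly 38 and 12 in the mutant. That suggests a fourfold absolute rise in faulty products, which is more persuasive than the twofold drop in yield. With one digest, I'd present it as preliminary.

I'd go on in this order:

1. Check colour on the uncut plates. Pink or sectored mutant colonies there would suggest plasmid instability or altered ADE2 expression. Rescore after a night or two at 4°C, and restreak pinks without adenine.

2. Before Thursday, amplify and sequence the junction from about a dozen coloured and a few white colonies per strain. Small indels suggest imprecise end joining, while larger deletions with microhomology suggest resection. Try wider primers on failures. If the host carries an ade2 point mutation, an intact junction could reflect conversion from that allele.

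3. Repeat three times with fresh digests and independent cultures, including yku70 or dnl4 to reveal uncut background.

4. Then complement the mutant and make the dnl4 double to test which pathway generates the reds.

If the deacetylase is Sir2, test it with the silent mating cassettes deleted, because their derepression shuts down NEJ1 and reduces end joining indirectly.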